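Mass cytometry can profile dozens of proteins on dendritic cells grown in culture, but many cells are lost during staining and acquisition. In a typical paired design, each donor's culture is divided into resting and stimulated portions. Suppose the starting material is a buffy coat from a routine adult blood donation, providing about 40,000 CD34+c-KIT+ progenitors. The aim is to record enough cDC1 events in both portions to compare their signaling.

Event counts depend chiefly on the culture. Because these donors are not mobilized, the customary feeder-free expansion may fail, and OP9/OP9-hDLL1 supports little growth. Instead, put freshly sorted progenitors immediately onto three parts irradiated human marrow mesenchymal stromal cells to one part irradiated OP9-hDLL1, using 3,000 feeders per 1,000 progenitors. Two to three weeks with differentiation cytokines gives around a hundred cells per progenitor. The human stroma raises live output approximately tenfold and enriches for cDC1-like cells. Findings across groups are inconsistent, so confirm the advantage on a split sample before reserving instrument time.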